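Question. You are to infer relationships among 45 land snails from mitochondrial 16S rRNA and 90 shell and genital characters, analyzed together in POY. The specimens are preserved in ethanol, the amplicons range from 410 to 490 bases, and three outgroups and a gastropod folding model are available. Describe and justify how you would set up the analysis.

Model answer. Because lengths differ, positional homology must be inferred, and POY infers it while choosing the tree. If the coding of one dataset stays negotiable while another is fixed, optimizing their total tends to recode the first in favor of the second.

Snail nucleotides could therefore be shifted to fit groups based on similar shells, making molecular dissent look like consent. This occurs with arthropod rRNA. In snails it is a reasonable suspicion whose importance needs checking.

I would use the folding model to fix positions of clear homology, verifying stems through substitutions that preserve pairing. These regions would be loaded as prealigned, with equal costs and gaps as a fifth state. Only ambiguous stretches would remain unaligned, one per fragment, with non-homologous helices kept apart. Morphology would have weight one.

To check, I would also analyze each data type alone and repeat the combined search without constraints. If strong molecular clades vanished only in that unconstrained search, with changed implied alignments, I would suspect accommodation to morphology and retain the constrained result.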